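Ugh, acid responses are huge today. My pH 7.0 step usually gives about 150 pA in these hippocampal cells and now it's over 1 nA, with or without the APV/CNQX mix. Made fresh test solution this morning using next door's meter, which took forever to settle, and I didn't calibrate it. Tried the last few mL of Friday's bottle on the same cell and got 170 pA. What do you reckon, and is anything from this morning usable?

Your new solution is almost certainly more acidic than 7.0. Friday's bottle gave a normal response on the same cell, which clears the cells and rig, and slow settling suggests a tired or clogged pH electrode. Acid-sensing channels activate so steeply here that an error of 0.2 to 0.3 units could explain the jump, and APV/CNQX wouldn't touch it.

1. Keep today's bottle. Measure it, and any drops left from Friday, at recording temperature on a different meter calibrated with fresh pH 7 and 4 standards.
2. Remake the solution using that meter, and check anything else you adjusted next door, especially the bath.
3. Confirm that you get roughly 150 pA again. If today's bottle really does read 7.0, suspect missing calcium, since low calcium boosts these currents, and remake it from checked stocks.

This morning's recordings can't go in the pH 7.0 dataset, and you can't rescale them. If pH was the only error, relabel them with the measured value and keep them separately. The within-cell APV/CNQX comparison still shows that the current at that pH doesn't need NMDA or AMPA receptors. Check series resistance before trusting the amplitudes, since 1 nA through an uncompensated 15 MΩ gives a 15 mV error.

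In future, save some of each good batch to compare with the next on one cell.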